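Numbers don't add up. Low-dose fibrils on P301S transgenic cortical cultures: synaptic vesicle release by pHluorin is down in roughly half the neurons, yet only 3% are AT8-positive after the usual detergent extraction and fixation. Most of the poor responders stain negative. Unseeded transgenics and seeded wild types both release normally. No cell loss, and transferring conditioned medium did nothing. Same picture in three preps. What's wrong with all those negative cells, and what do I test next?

My bet is that many negative cells contain early tau pathology that your extraction washes away. Needing both seeds and transgene, with inactive medium, suggests intracellular seeding. Such staining varies between culture systems and may not cause the release defect, so check both.

- Test this first by fixing seeded and unseeded sisters in 4% PFA for 15 minutes before permeabilising, alongside extracted ones. If seeding raises unextracted AT8, score diffuse or punctate staining above the unseeded baseline separately from inclusions. Use gridded coverslips to match AT8 to release, scoring blind. Add MC1 or a tau oligomer antibody, since phosphorylation alone doesn't establish aggregation.
- Pathology may sit in axons, so score the boutons you imaged as well as somata.
- A few inclusion-bearing neurons could disturb their partners. If cells that remain negative release less than unseeded transgenics, repeat evoked release in CNQX and AP5 to remove recurrent activity.

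If staining is ambiguous, run the Triton-soluble fraction on a native blot and a seeding biosensor, using seeded wild types to control for leftover fibrils.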